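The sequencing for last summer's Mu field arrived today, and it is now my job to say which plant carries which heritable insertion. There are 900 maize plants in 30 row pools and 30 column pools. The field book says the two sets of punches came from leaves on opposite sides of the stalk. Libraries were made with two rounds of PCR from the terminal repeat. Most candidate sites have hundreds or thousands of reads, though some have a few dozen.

I could keep only sites with two junctions and heterozygote-sized counts, but what would that select? Mostly flanks that amplify well. Efficiency differences compound every cycle, so real insertions can differ several hundredfold, and perhaps a quarter will show only one end despite this depth. That fraction depends on the protocol, so I will measure ours among the final calls.

What I can trust is that the same junction behaves similarly in two pools. The opposite leaves make that useful, because a somatic event should usually reach just one.

After validating the transposon bases, I will move reverse-read starts eight bases left and add the ends together. I will scale every pool to the mean total and set a low floor from stray reads in unrelated pools. Anything clearing it in exactly one row and one column gets called, even with lopsided counts. Single-axis sites are probably somatic, ubiquitous ones are ancestral, and those in several rows and columns need genotyping.

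Afterwards I will plot row against column counts and request progeny tests that include faint, one-ended calls.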